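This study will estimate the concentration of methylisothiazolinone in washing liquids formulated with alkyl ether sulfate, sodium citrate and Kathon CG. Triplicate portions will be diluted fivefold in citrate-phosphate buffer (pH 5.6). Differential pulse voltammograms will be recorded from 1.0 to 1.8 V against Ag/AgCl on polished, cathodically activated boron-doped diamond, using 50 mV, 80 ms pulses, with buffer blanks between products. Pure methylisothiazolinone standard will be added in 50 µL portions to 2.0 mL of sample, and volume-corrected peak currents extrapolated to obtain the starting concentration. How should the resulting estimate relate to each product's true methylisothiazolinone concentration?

Let's start with what went into the bottle. Kathon CG contains both methylisothiazolinone, MIT, and its chlorinated analogue, CMIT, with about three times as much CMIT by mass. So we are measuring the minor member of a closely related pair.

At the electrode, we oxidize the sulfur-containing ring, at roughly 1.5 V. CMIT has the same ring. Chlorine may shift its potential somewhat, but these irreversible peaks are broad, and we would need a separation of roughly 150 to 200 mV to read the smaller one cleanly. Substantial overlap is much more likely. CMIT can degrade in alkaline formulations, but nearly all of it would have to disappear before we could ignore it.

Does standard addition rescue us? It corrects changes in sensitivity, such as ether sulfate adsorbing on the electrode or holding analyte in micelles, because native and added MIT are affected alike. But CMIT adds current to the unspiked sample, and our extrapolation counts that current as MIT. We could have an excellent straight line and clean buffer blanks with the error fully present.

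Now we can size it. Three to one by mass is about 2.3 to one by moles. With equal molar responses, we would report about 3.3 times the true MIT. Even if CMIT contributed only half as strongly at the MIT peak, we would report about double.

We should therefore expect a substantial overestimate, roughly two- to fourfold where the Kathon remains intact and less where CMIT has degraded. The result is a combined isothiazolinone response in MIT equivalents. To obtain MIT itself, we should separate the two by HPLC and calibrate each with its own standard.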